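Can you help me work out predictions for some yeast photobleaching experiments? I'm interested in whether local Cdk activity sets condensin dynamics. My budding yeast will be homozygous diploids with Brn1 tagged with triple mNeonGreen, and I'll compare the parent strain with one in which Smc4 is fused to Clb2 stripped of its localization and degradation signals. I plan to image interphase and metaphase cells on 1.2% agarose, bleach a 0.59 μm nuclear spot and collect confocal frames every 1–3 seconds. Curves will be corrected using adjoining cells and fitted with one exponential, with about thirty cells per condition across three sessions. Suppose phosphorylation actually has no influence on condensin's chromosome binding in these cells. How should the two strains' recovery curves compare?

Your signal comes from Brn1 in condensin that is either free in the nucleus or bound to chromosomes. Free complexes should cross a 0.59 μm spot largely before the first or second frame, so the recovery you resolve mainly reflects exchange of bound complexes. The cyclin, even with Cdk attached, adds roughly 10–15% to the mass of tagged condensin. That slows diffusion by only a few percent, which you would not see.

At the binding step, the attached cyclin could physically hinder condensin. To separate the curves, though, it would have to alter loading or release by more than your fits' uncertainty, perhaps roughly 20%. Yeast Smc4 generally tolerates terminal protein tags, and in a homozygote the fusion must supply all of its essential function. Normal growth would not prove identical kinetics, but it would make substantial hindrance unlikely, and nothing here gives a positive reason to predict it.

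Stabilized Clb2 could also disturb the cell cycle, so that you compare different states. This would matter if the strain had clearly abnormal budding or mitotic exit, which you would notice while staging cells. A modest change in time spent at each stage should not shift a stage-matched comparison. Further along, the bleach removes some of the small nuclear pool, and adjoining cells correct only for imaging losses, so recovery will plateau below its starting level. With similar nuclei and bleaches, this applies equally to both strains, as does the single-exponential approximation.

If phosphorylation has no influence on binding, expect the two strains' curves to overlap within error at each stage, with similar half-times and plateaus. Interphase and metaphase may still differ for other reasons, but they should differ in the same way in both strains. If you do find a strain difference, a fusion to Clb2 that cannot bind Cdk would test whether it depends on kinase recruitment.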